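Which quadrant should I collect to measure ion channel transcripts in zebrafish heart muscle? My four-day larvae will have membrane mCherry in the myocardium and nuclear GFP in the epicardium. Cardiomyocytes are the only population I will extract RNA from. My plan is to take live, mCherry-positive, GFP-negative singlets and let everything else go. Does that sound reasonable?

Yes, that is the right quadrant. Throwing out double positives causes trouble when you want epicardium, because some ventricular epicardial cells in these larvae show weak myocardial signal and get lost. Someone collecting that tissue should locate them by imaging first. You want only muscle, however, and those events contain an epicardial cell wherever their red signal comes from. Keeping them would add the wrong RNA. Set your boundaries with non-fluorescent and single-colour hearts, collect the mCherry-only singlets, and discard the double positives.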